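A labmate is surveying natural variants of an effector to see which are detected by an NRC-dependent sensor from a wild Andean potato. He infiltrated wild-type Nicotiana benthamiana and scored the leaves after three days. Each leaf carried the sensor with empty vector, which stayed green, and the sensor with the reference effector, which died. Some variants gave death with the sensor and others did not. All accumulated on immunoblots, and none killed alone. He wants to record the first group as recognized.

Patches like these arise when a sensor detects an effector and activates the leaf's NRC helpers, which then kill the cells. With a sensor from another species, the resident helpers sometimes fire without any effector. Death then appears wherever the sensor is expressed, and the assay has to move to nrc2/3/4 plants given a donor helper that stays quiet with it.

Here the sensor with empty vector stayed green on every leaf. It also responded to the reference effector, so it is both quiet and functional with the N. benthamiana helpers. Replacing them is unnecessary, and his reading is right.

He should record the variants that kill only with the sensor as recognized. The others can be listed as not detectably recognized under these conditions, since the blots show that the proteins were made. He can complete his independent repeats in wild type with the same controls. Whether the sensor protects against isolates carrying those variants is a separate question, to be answered by infecting stable transformants.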